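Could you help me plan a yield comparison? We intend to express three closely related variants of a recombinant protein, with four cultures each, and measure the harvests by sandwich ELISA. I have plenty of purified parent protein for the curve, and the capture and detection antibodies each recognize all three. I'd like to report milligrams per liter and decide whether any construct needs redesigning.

First find out whether the parent curve can measure the other two. Recognition by each antibody separately doesn't guarantee an equal sandwich response. With one such pair, ancestral spike reads about fourfold low against Beta spike, though how widely this extends to other proteins is unsettled.

Obtain intact, purified material for all three variants, prepared like your samples, and quantify it independently, for example by A280. This matters most, because a concentration assigned by the same ELISA would carry any bias with it.

Run duplicate dilution series of all three on one plate. At each dilution, calculate r = concentration read from the parent curve / known concentration. Don't substitute a parallelism check, since a constant response factor leaves curves parallel and replicates tight.

Choose your tolerance beforehand, according to the yield difference you would act on. Where r stays that close to one, use the parent curve. For any other variant, use its own standard and confirm recovery with a second preparation of known concentration. Redesign a construct only if its yield is still poor on that basis.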